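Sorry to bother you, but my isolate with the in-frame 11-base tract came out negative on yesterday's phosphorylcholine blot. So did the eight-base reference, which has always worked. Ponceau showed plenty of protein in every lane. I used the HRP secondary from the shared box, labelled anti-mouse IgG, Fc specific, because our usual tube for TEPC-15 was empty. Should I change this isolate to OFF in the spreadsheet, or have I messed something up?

Don't change it to OFF. The secondary is almost certainly the problem: TEPC-15 is a mouse IgA, so an Fc-specific anti-mouse IgG won't detect it. Your reference going blank too means the blot can't tell you anything about the isolate. It's an easy swap to make, and the Ponceau shows that your transfer worked.

You can probably rescue the membrane if it has been kept wet and cold. Wash it in TBST, reblock as usual, and incubate for an hour with HRP anti-mouse IgA (alpha chain specific) at your usual dilution, or about 1:5,000 to start. There's no need to strip it, though I'd repeat the TEPC-15 incubation first in case some has washed off. Keep azide out of the secondary, as it inhibits HRP.

If you need to borrow something, an anti-mouse kappa light chain HRP should also work. An anti-IgG (H+L) sometimes does, but is less dependable.

If the reference is still blank, spot a little TEPC-15 onto nitrocellulose, block it, and develop with the new secondary. No spot points to the secondary or substrate, while a good spot means trying fresh primary and lysates. If the reference comes back and your isolate stays negative, resequence the tract from that culture, since it may have switched, and check that the acceptor is expressed. It could also be a true negative at 11 bases, because the extra codon adds an amino acid that the enzyme may not tolerate. Test several independent 11-base isolates before calling that length OFF.

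For now, note "in frame, function unresolved, blot invalid, repeat pending", leave it out of your ON count, and get the IgA secondary reordered.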